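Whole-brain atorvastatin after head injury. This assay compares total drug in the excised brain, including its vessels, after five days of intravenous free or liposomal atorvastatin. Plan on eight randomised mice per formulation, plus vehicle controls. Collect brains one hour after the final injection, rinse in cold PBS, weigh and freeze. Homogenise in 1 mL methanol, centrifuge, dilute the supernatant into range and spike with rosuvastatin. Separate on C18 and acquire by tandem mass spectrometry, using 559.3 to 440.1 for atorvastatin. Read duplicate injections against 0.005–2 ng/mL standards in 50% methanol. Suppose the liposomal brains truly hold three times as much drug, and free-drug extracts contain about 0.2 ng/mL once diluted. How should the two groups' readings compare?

The expected concentrations are about 0.2 ng/mL for free drug and 0.6 ng/mL for liposomal drug. Both fall well inside the calibration range, at 40 and 120 times the lowest standard.

Could brain or liposome lipids be read as atorvastatin at these levels? An interfering compound would have to share its C18 retention time, its 559.3 precursor and its 440.1 fragment, and remain abundant after dilution. That is unlikely, and intact phospholipids are mostly heavier and more strongly retained. The vehicle brains would also reveal any tissue peak in that window. Injected lipid adds very little to the brain's own, so any ion suppression should be similar in both groups and largely cancel in the ratio. Methanol disrupts liposomes, so encapsulated drug is measured too, including any within vessels, as the assay intends.

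With comparable brain weights and the same dilution, the liposomal extracts should read about 0.6 ng/mL against 0.2 ng/mL, giving roughly three times as much atorvastatin per gram of brain.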